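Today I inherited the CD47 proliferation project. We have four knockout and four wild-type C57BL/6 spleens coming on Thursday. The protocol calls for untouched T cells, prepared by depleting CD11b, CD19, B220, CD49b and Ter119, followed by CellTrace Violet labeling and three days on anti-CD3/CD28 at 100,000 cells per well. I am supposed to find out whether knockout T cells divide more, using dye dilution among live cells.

That cocktail relies on CD49b, CD11b and B220 to catch NK cells, and immature ones can lack all three. Knockout spleens hold more of these, so equal counts could mean fewer knockout T cells. They also divide in stimulated cultures, especially knockout ones, which I could mistake for T-cell proliferation. I'll stain both genotypes for CD3, CD4, CD8 and NK1.1 before labeling and at harvest, plate 100,000 divided by the CD3+ fraction, and read division within NK1.1-negative CD4+ and CD8+ cells. The error's size is unestablished, so I'll compare gated and ungated results.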